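Dear colleague,

A negative control in an RNA pull-down is meant to show what sticks by accident. For the exon junction complex, which splicing leaves on RNA, messages without introns seem ideal. Yet some of its subunits bind those weakly too, so dividing by them removes real signal.

Pharmacologists likewise inject a poorly absorbed antibiotic as a gut-sparing comparison for oral dosing. In rats, repeated abdominal injections of vancomycin still lower metabolites linked to gut bacteria, possibly by way of bile. Both baselines contain some of the effect being sought. Now consider your plan.

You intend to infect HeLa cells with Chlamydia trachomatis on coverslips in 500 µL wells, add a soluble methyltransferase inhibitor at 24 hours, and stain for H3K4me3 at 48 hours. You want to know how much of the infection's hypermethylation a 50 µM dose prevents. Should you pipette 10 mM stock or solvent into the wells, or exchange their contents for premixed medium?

The second option gives your controls an intervention of their own. Whenever that moves the readout in the treatment's direction, less remains for the treatment to do. Fresh medium corresponds to the injection, and the histone mark to the metabolites. You could end up thinking both the infection and the inhibitor weaker than they are.

In these cells, changing the medium at 24 hours partly suppresses hypermethylation at 48, possibly by restoring demethylase cofactors. Unlike the intronless reference, a refed vehicle remains a fair comparison, but it cannot show you what has been lost.

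So take the first option. Withdraw about 100 µL from each well, mix in 2.5 µL of stock or solvent, return it and rock the plate. Include untouched and fresh-medium-only wells, with all four conditions both infected and mock-infected. Before judging the inhibitor, confirm that untouched infected wells are hypermethylated and that your vehicle wells match them.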